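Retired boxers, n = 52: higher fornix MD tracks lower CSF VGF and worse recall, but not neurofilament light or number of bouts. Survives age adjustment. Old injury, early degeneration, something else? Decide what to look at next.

My first suspect is ventricular enlargement, which contaminates the thin fornix with CSF signal and may dilute VGF, linking the two even after age adjustment. Null results for neurofilament light and bouts don't exclude old injury, since one reflects ongoing damage and the other measures exposure crudely.

1. I'll inspect the masks, including any cavum septi pellucidi, apply free-water correction if the acquisition supports it, and compare the VGF and recall slopes with and without ventricular volume, residualized on intracranial volume. If they shrink substantially, I can't claim fornix-specific damage, though the enlargement may itself reflect real injury.
2. If they hold, I'll check Aβ42/40, p-tau and hippocampal volume for early Alzheimer's, and adjust VGF for Aβ40 to test for generally low CSF proteins.
3. For old injury, I'll examine sparring years, knockouts and microbleeds.

If it remains ambiguous, I'll repeat MRI and recall testing in 18 to 24 months. Stability would favour old injury, while decline beyond normal ageing would favour degeneration.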